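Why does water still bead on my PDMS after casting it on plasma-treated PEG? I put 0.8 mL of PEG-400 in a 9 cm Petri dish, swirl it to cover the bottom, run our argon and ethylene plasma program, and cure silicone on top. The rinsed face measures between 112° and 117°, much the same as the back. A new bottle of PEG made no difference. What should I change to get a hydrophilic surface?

The usual instinct is a longer plasma exposure, but fix the depth first. Your PEG is about 140 μm deep. Skins fail beyond roughly 50 μm, apparently because their folds cannot rest on the bottom, though that mechanism is inferred. Aim for 20–30 μm. Activate the empty dish with Ar/O2, weigh it and pour in about 6 g of PEG. Prop it open side down at about 35° under vacuum for an hour, then reweigh. Adjust the draining until only 0.13–0.20 g remains, run your usual program, and cast once you have an unbroken matte skin.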